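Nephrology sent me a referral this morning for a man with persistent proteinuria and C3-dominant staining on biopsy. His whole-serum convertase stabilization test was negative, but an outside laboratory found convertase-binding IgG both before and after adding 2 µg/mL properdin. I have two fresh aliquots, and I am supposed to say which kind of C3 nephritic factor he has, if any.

A rushed report would say either "absent" or "properdin-independent," and both could miss an antibody that properdin inhibits. Serum properdin can suppress its function while the smaller ELISA dose leaves detectable binding.

The deciding experiment is to repeat stabilization with and without properdin blockade. I'll use equal parts patient and normal serum on rabbit erythrocytes, blocking C5 during assembly and developing lysis afterward. Controls reach background later without properdin, so I'll read that arm near 50 and 60 minutes instead of 30 and 40. In each arm, his mean lysis relative to the matching pool must exceed the healthy donor mean ratio by more than three standard deviations.

If only the blocked arm is positive, I'll call it inhibited, provided his purified immunoglobulin also works much better in properdin-depleted than normal serum. Independence would require activity in both arms. If neither responds, I can report only binding.

For support, I'll titrate ELISA properdin from zero past 4 µg/mL beside functionally typed references. I won't suggest treatment changes, since this subtype's clinical meaning is unknown.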